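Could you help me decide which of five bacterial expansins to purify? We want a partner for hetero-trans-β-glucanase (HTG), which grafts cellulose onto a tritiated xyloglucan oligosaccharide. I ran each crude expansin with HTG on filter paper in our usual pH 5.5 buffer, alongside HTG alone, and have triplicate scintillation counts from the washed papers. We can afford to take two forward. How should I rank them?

An expansin's effect on grafting depends on pH and can vanish at the enzyme's optimum, which is where you measured. EXLX1 helps HTG most near pH 4.5, moderately at 6–6.8 and negligibly at 5.5. Ranking your present counts could therefore discard your best candidate.

Rerun all five and a matched buffer control at pH 4.5, 5.5, 6.0 and 6.8, at least in triplicate. Check the pH in scaled-up mock mixtures, since each preparation may shift it differently. Choose an incubation that keeps incorporation linear throughout, and subtract inactivated-enzyme blanks.

For each candidate at each pH, calculate the ratio and the difference of rates with and without expansin. Rank them under the conditions you could actually use, watching the difference because a weak baseline inflates ratios.

Before purifying the winners, confirm at a responsive pH that stimulation rises with dose, requires HTG, survives excess bovine serum albumin and disappears with soluble xyloglucan replacing paper. Evidence for the EXLX1 pattern is limited, and your proteins may peak elsewhere, so give each the whole range.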